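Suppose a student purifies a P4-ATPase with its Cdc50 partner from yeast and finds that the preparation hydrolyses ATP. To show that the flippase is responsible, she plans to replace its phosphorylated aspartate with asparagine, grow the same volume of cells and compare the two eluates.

**What could undermine her comparison?**

The substitution can drastically lower expression of both subunits. Accompanying contaminants would dwindle too, leaving lost activity uninterpretable.

**Which control is preferable?**

She should change the dephosphorylation motif's glutamate to glutamine. In Drs2p, this inactive mutant, E342Q, purifies as well as wild type, whereas the aspartate mutant D560N is scarce.

**How much should she grow?**

The evidence covers only one complex, so she should purify small parallel cultures first. She then divides her usual volume by the mutant's yield per litre relative to wild type.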